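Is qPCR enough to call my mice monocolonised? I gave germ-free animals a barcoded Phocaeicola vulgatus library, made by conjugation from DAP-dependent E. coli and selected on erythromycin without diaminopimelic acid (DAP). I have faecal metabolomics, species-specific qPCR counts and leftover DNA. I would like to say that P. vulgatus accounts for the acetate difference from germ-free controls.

No, because those primers cannot see the E. coli donor, which can survive that selection, colonise the mice and make acetate itself. Plate your actual gavage culture in air, with and without DAP, to look for survivors. Even if nothing grows, run shotgun profiling or E. coli qPCR on the leftover DNA, including blanks, germ-free samples and a donor spike. Confirm hits by culture and donor-specific markers. Claim monocolonisation, with a detection limit, only if P. vulgatus alone is detected. If donor turns up, report mixed exposure and retest acetate with a pure culture.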